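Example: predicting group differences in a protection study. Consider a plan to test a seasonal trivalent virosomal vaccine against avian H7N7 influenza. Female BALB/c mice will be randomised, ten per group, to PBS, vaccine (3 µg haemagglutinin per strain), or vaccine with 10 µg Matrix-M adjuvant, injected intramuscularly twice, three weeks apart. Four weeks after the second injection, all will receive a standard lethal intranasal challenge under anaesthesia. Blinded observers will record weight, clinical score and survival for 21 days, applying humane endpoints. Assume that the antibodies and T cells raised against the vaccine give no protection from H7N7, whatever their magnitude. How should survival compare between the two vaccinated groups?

Your assumption removes the usual way in which an adjuvant improves survival. Matrix-M should increase the antibody and T-cell responses to the vaccine, but if those responses cannot protect against H7N7 at any magnitude, increasing them gives no advantage. Any difference would have to come from another route.

The main candidate is nonspecific protection from the adjuvant itself. Matrix-M induces cytokines and recruits innate cells, and innate stimulation close to the time of infection can blunt influenza. Here, however, it is injected into muscle, acts chiefly at that site and in the draining lymph nodes, and produces a response that largely subsides within days. Your challenge comes four weeks later and by the airway. To change survival, a residual effect would have to remain strong enough in the lungs to rescue mice from a lethal infection. Longer-lasting training of innate cells is possible in principle, but protection of that size is unlikely with this dose, route and interval. An adjuvant-only group would help you attribute an unexpected benefit, although its absence does not change the prediction.

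You might also consider whether stronger non-protective responses could worsen disease. That would require appreciable harmful cross-reactivity with the challenge virus, and nothing in the plan points to it. With a challenge that is already lethal, a modest effect would at most shift the time to the endpoint slightly.

You should expect essentially the same poor survival in the two vaccinated groups, with both resembling the PBS controls. Most or all mice should lose weight and reach humane endpoints over a similar period, roughly within the first one to two weeks. The Matrix-M group may have much higher titres against the seasonal strains, but under your assumption those will not translate into better survival.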